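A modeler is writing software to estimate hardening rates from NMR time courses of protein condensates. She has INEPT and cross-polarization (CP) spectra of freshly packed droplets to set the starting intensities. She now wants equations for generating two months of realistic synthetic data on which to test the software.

Each mobile molecule contributes whatever magnetization survives the total proton and carbon delays, tH and tC. The survival fractions multiply, so N molecules give

INEPT area ∝ N × exp(−tH/T2H − tC/T2C).

Faster tumbling lengthens both transverse relaxation times, which probably explains why aging droplets can give stronger, narrower INEPT peaks despite accumulating solid.

Therefore, simulate the signals independently. Let CP appear within hours and eventually plateau. Let INEPT dip slightly, then climb beyond that plateau's onset. Findings differ among laboratories, so check the simulation against areas and T2 values from real aged samples.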